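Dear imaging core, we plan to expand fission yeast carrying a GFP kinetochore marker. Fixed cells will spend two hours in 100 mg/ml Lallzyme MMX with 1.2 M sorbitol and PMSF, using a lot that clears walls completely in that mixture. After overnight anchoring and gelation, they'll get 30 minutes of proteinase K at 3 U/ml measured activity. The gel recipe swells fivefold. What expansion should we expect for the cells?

Leftover wall is the usual concern with yeast, but your lot's complete digestion takes care of that.

We would look instead at your blocking an activity early on, then relying on a very small amount of it later. Crude enzymes often do more than their advertised job, and a mild downstream treatment may be adequate only because of that head start.

Lallzyme carries a weak protease, which apparently provides part of the homogenization when proteinase K is this low. With PMSF present, expect some cells to be unexpanded, some deformed and some only two- to threefold larger. We can't give proportions, as the evidence is qualitative and from one laboratory. If you scaled by the gel's size, kinetochores would seem more tightly clustered than they are.

Please take out the PMSF and let that protease act. If it was there for the GFP's sake, you can get protection by keeping cells away from detergent until the walls are off, in which case Lallzyme takes little or no signal. Also cast the gel with 0.05% fresh glutathione, which limits radical damage during polymerization. Keep your proteinase K as planned, and bring some unexpanded cells too, so that we can check for a fivefold increase in both cell width and nuclear diameter.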